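Two bands, at 80 and 70 kilodaltons, appear when HeLa extracts are probed with a certain antibody against RUFY1. They match that protein's long and short forms beautifully. Deplete RUFY1, however, and the lower band stays, because the antibody also binds something else of that size. A correct prediction of where something will run doesn't reserve the spot for it.

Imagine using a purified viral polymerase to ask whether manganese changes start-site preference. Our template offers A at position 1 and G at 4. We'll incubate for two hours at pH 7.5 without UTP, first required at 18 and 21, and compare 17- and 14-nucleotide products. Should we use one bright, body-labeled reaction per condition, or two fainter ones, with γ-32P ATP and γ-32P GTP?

The first option trusts position to establish identity, so it admits any impostor of the right size. Our 17-mer corresponds to that lower protein band. It could be upstream RNA, or downstream RNA that has crossed the first stop and reached the second. Unlike the antibody's constant background, this intruder may respond to the treatment. Manganese makes many polymerases less accurate, so it might increase leakage and appear to move initiation upstream. Subtracting a manganese-free control wouldn't fix that.

Take the second option. With a leaky stop, body labeling gives only the greatest possible upstream contribution, whereas a γ phosphate survives only on the initiating nucleotide and tells us where a chain began. Run both labels under each condition, avoid phosphatase, and include inactive enzyme in case a kinase transfers label. In the GTP lanes, the ratio of 17-mer to 14-mer measures read-through, and both bands belong to the downstream start. Claim a shift upstream only if ATP-labeled RNA rises relative to their sum.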